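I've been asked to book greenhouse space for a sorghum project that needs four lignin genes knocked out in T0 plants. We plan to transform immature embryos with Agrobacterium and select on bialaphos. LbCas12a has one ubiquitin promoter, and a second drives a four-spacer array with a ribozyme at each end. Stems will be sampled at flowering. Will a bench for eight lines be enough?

Eight assumes that complete knockouts will be common, and that rests on a design which leaves one component to prepare its own working parts. Being able to do a job doesn't guarantee that a system does as well without help. The finished assembly has to be judged by its output.

Here Cas12a is left to separate its guides. In stable rice, an array with only terminal ribozymes can give just a minority of fully biallelic lines, even from its own strong promoter. Nobody knows why, and labs' results are mixed, so for sorghum this is a suspicion to check. If it holds, I could fill the bench with plants that all retain a working copy of something.

What gets close to complete editing in rice is the combination of a dedicated Pol II guide cassette and ribozymes around every crRNA. I'll keep our second promoter and put four hammerhead-crRNA-HDV units behind it, joined by Golden Gate. Then I'll compare that with the compact version, using identical spacers and at least 30 independent lines each, and genotype by amplicon sequencing.

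The fraction f that is biallelic at all four sites sets future bookings. A 95% chance of one such plant takes ln(0.05)/ln(1-f) lines, which is five if f is 0.5 and 29 if it is 0.1. For this round, I'll request room for 60 plantlets.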